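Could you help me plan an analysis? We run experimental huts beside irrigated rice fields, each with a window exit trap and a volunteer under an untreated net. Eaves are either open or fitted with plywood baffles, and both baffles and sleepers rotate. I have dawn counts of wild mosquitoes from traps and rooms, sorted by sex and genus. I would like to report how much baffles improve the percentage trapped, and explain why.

Start with whether the traps caught more mosquitoes. Their share can climb some 20 points on a flat or falling catch, simply because the rooms yield fewer. Baffles may keep mosquitoes out, which rotation cannot rule out.

List trap catch T, room catch R and their sum per hut-night for each eave setting, separating female anophelines from culicines. Estimate baffled-to-open ratios for all three, with confidence intervals, adjusting for hut, sleeper and date. The ratio for T answers your question. The pooled trap ratio divided by the pooled room ratio equals the share's odds ratio, so you can see which count drove it.

Call diversion plausible if T increases and the total at least holds. If R declines without a rise in T, report fewer mosquitoes in the room and no demonstrated gain in capture. A reduced total suggests restricted entry, although you have not measured that.

The evidence for this is thin and other labs' findings are mixed, so check the pattern in your huts, including whether your intervals allow a real gain.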